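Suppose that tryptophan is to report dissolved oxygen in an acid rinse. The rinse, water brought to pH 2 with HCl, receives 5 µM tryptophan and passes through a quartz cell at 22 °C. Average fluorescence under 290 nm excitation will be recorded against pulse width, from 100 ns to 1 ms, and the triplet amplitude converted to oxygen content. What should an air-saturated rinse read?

The conversion assigns every microsecond change in brightness to one process. Light, however, can also displace a chemical equilibrium, and if the forms differ in brightness and settle at a similar pace, their signal is counted too.

Here the triplet dims the sample over 1–3 µs, while excitation probably turns dim cations into brighter zwitterions. Because oxygen shrinks the triplet population, any cancellation of the dimming looks like extra oxygen. Expect a reading above air saturation, or a failed fit.

In unbuffered acid, tryptophan fluorescence rises over about 0.5–10 µs and masks the triplet relaxation. Make the sampled rinse 40 mM in HEPES (0.477 g per 50 mL) and restore pH 2 with HCl. Even this far below its usual range, HEPES makes the rise negligible, evidently by speeding proton exchange. Calibrate with air-saturated and deoxygenated portions of that same mixture.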